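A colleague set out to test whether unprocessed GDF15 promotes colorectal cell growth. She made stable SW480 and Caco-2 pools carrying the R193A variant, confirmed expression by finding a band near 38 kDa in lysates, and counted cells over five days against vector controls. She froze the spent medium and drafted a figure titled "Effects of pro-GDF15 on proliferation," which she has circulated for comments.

The figure could credit the precursor with effects of mature GDF15. R193A resists processing in SW480 but still yields mature-sized protein in Caco-2, and lysates look unprocessed even with wild type. She should blot reduced medium from vector, wild-type and mutant cultures of each line, then compare mature/(mature + precursor) within lines. She should also search the full precursor for arginine pairs separated by two residues. One at 209–212 is an unproven backup site, testable with a secreted double mutant. Her title holds only where mature protein is negligible.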